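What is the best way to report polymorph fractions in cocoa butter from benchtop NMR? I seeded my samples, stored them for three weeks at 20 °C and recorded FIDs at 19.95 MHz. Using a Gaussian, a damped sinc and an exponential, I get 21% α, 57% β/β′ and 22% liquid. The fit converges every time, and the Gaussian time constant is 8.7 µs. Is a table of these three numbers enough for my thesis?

I wouldn't tabulate them yet. Seeded, aged butter should contain little or no α, and 8.7 µs is suspiciously short. Your Gaussian is probably patching the mismatch between one sinc and real β/β′ crystals.

Collect a 100 µs FID plus a CPMG train spanning the liquid relaxation, and run non-negative least squares on these fixed shapes:

| Class | Function | Grid |
|---|---|---|
| α | exp[−½(t/T)²] | 11–13 µs, 20 linear |
| β/β′ | exp[−½(Bt)²]·sin(At)/(At) | 0.145–0.190 rad/µs, 40 linear |
| β/β′ | exp(−t/T) | 17–45 µs, 100 logarithmic |
| Semisolid | exp(−t/T) | 50 µs–2 ms, 100 logarithmic |
| Liquid | exp(−t/T) | 2 ms–1.2 s, 100 logarithmic |

Tune B on a well-tempered tube (expect 0.060–0.067 µs⁻¹), then freeze it. Keep the α window narrow, pool both β/β′ rows, and report each class as a share of total amplitude.

As a cross-check, freely fit the FID to S·exp[−½(t/T)²]·sin(At)/(At) + L·exp(−t/TL) and calculate M₂ = 1/T² + A²/3. About 0.007 µs⁻² indicates α, while 0.014–0.016 indicates β/β′.

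Validation is limited, and a few percent of false α can persist, so confirm by diffraction.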